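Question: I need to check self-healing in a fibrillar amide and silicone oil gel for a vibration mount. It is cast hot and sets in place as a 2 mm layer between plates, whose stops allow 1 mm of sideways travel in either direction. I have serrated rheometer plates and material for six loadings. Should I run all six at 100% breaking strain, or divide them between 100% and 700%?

Best answer: Slip would be most people's concern, and the serrations address it. The choice turns on whether the test is gentler than the job. When it is, healing can be badly overstated, probably because a moderately yielded network reconnects while severely broken fibres cannot. That is how a gel can flow and recover well at 100% but fail after being spread.

For that error to arise, the material must meet larger strains in use than in testing. Yours moves at most 1 mm over a 2 mm thickness, which is 50%, and setting in place spares it any shearing during filling. Behaviour at 700% describes something that the mount cannot do.

Run all six at 100%, setting each from hot as in the mount. Record a stable baseline, cycle with fixed timings, and report recovery against that baseline, stating the strain and durations.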